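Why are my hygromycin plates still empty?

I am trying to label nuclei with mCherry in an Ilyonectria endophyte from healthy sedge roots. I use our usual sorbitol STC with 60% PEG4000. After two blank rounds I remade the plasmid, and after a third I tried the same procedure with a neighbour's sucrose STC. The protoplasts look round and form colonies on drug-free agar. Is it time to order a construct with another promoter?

Screen the buffer sugar and PEG concentration together, and make sure mannitol is included. Both sugars you tried can give next to nothing in Ilyonectria even when the protoplasts are alive. So can 60% PEG, which means that changing only the sugar could leave your plates just as empty.

Make three versions of STC containing 50 mM Tris-HCl (pH 8.0), 50 mM calcium chloride and 200 g/L of mannitol, sorbitol or sucrose. Use each to suspend protoplasts and to prepare matching PEG4000 at 20%, 40% and 60%. Three replicates make 27 tubes. Give each tube 200 µL from one protoplast preparation at 2 × 10⁷/mL and 10 µg DNA, and plate everything on the same medium. Keep whichever pairing yields the most transformants, however the sugars rank for regrowth.

I would expect mannitol with 40% PEG to win, although the evidence comes from one laboratory and the mechanism is unknown. Don't abandon the mannitol when it dissolves reluctantly. Warm it and check for crystals before use. After six subcultures, confirm your colonies by PCR and fluorescence against the wild type.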